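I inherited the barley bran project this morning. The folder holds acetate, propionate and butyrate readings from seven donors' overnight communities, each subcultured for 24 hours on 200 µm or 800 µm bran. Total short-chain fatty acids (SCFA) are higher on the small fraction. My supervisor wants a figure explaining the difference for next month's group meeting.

Ordinarily I would credit better nutrient access, but that ignores what particles do just by being there. Indigestible beads can nudge SCFA upward, small ones most, even after a day in 5% glucose.

So I'll give the same seven communities washed 200 and 800 µm beads at 0, 25, 125 and 500 mg per 2 mL. All get identical glucose, since unfed cultures would reveal little. Then I'll compare the bead and bran size gaps within donors, at similar surface area. Other groups get mixed results, so I need to see whether it happens here.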